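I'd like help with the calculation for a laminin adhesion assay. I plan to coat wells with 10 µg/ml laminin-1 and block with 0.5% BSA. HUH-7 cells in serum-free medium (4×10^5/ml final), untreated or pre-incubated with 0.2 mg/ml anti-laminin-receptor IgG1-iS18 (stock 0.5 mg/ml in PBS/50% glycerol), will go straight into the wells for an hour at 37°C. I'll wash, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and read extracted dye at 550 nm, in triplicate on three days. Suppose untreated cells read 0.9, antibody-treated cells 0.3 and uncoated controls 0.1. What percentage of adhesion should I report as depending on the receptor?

Subtracting background gives (0.9 − 0.3)/(0.9 − 0.1), or 75% inhibition, but look at what comes with the antibody. Reaching 0.2 mg/ml from a 0.5 mg/ml stock makes the stock 40% of the mixture, so the treated cells sit in 20% glycerol and carry it straight into the wells.

That is roughly 2.7 M, around nine times physiological osmolarity. Cells will shrink abruptly, take up glycerol, and then risk swelling and lysis when you wash them. The extra viscosity also slows settling, and the medium is substantially diluted. These effects could plausibly produce the entire drop to 0.3, and your untreated cells experience none of them. The BSA block, fixation and staining are shared, so they shouldn't create such a difference.

You therefore can't report any percentage as receptor-dependent from this design, because the 75% combines antibody blockade with probably severe glycerol effects. Exchange the antibody into serum-free medium or PBS by desalting or dialysis, recheck its concentration, and compare it with an isotype IgG1 at 0.2 mg/ml in the same buffer, confirming viability. A glycerol-only control would reveal the artefact but wouldn't rescue the measurement. Then report 100 × (isotype − antibody)/(isotype − uncoated) as the percentage of adhesion blocked by the antibody.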